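When damage weakens the signal by which something is measured, the most damaged parts go unrecorded. In the brain, a fluorescent myelin sheath that loses its axon can become bright pieces joined by faint membrane. Confocal microscopy shows healthy sheaths well but can show these bridges as gaps, probably because they are too dim. Adding up the pieces likely underestimates what remains.

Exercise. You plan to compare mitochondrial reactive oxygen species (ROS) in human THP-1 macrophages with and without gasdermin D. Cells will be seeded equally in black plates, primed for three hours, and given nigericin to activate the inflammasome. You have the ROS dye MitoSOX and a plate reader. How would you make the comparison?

Solution. The treatment can destroy the source of the signal, and a group that suffers more will then report less. Gasdermin D forms pores that lead to rupture, so wild-type cells may drop out like the faint bridges while knockouts persist. Losing half the cells would conceal twice the ROS per cell, making gasdermin D look irrelevant.

Better imaging can reveal dim membrane, but ruptured cells are beyond recovery. Run both genotypes, stimulated and unstimulated, with and without 5 mM glycine, which suppresses rupture while leaving the pores active. Add it an hour before nigericin and keep it in every solution through reading.

The evidence comes from infected mouse macrophages, so verify protection here. Before staining, measure lactate dehydrogenase (LDH), an enzyme released by burst cells. Glycine should lower wild-type release to about the knockout level. Then divide each blank-corrected signal by its matching unstimulated control, and test whether a wild-type excess emerges with glycine.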